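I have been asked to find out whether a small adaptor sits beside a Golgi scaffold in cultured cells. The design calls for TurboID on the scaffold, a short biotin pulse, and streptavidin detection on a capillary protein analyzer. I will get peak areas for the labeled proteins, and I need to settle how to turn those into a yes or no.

Biotin signal need not track distance, even for the bait. On blots of isolated Dictyostelium centrosomes, γ-tubulin fused to BirA* is faint while labeling CDK5RAP2 strongly. That finding comes from another ligase and instrument, but my peaks also measure only recovered biotin, so a small one cannot exclude the adaptor.

If it barely registers, I'll put TurboID on the adaptor and look for scaffold labeling. Provided that fusion reaches the Golgi and gives a separate, antibody-identified scaffold peak above the ligase-only control, I'll answer yes, however small its own peak.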